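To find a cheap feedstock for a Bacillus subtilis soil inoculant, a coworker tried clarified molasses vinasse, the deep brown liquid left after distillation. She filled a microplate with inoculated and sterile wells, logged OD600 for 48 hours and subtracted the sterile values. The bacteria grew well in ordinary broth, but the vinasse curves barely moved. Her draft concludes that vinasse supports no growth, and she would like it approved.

The conclusion needs another measurement before approval. The plate reader adds light scattered by cells to light absorbed by the brown liquid. If the bacteria remove pigment while multiplying, the two changes can cancel, and sterile wells will reveal nothing about it. Wild-type and hydrolysate-tolerant Clostridium thermocellum can even give negative readings by lightening poplar hydrolysate. That does not establish fading in vinasse, so she should test for it.

She should set up enough replicate wells to harvest some at the start and at each later time. For each, she should read the mixed culture against water, pellet the cells, and promptly read an equal volume of supernatant in an identical well, keeping any dilution the same. Subtracting the second value from the first gives cell OD, and an increase beyond replicate scatter indicates growth.

Sterile wells handled this way will show any precipitation. If their supernatants match the culture supernatants throughout, her original blank was sound. Cell counts should confirm any curve that stays flat. Until then, the draft should describe growth as undetermined.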